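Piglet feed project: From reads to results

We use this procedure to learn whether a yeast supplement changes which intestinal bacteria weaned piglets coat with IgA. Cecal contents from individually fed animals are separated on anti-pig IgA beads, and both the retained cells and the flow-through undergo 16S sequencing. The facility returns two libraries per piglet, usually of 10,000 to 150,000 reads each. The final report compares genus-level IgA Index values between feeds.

1. Begin with the untouched totals and calculate B = log2(retained reads / flow-through reads) per piglet. A lopsided pair can shift the index despite rarefaction, and the rarefied table no longer shows which pairs were lopsided.

2. Confirm that both feeds span similar values of B. Without overlap, feed and depth are inseparable, so sequence again or label the result confounded.

3. Subsample to a common depth and score the genera, leaving out rarely detected ones because dropouts can produce large scores.

4. Use PERMANOVA on Euclidean distances to see whether B explains variation in the profiles. Its influence is poorly characterized, so assume no particular direction in pigs.

5. Carry B into every regression as index ~ feed + B + batch + age + sex, and control false discoveries. This compares feeds at equal imbalance, which subsampling alone does not achieve.

6. Bootstrap each hit and repeat it with zeros excluded, since an effect that rests on missing reads is doubtful.

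7. Present estimates before and after adding B, with any cell counts, because the supplement could itself alter bead yield.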